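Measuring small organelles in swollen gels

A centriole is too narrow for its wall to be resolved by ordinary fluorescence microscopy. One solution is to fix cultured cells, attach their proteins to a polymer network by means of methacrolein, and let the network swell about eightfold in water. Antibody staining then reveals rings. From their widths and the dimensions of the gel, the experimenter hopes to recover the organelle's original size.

Treat anchoring as a timed reaction. Apply 0.1% (v/v) methacrolein at 37 °C, remove it after 7–10 minutes, and wash twice in PBS before embedding.

An hour or more may seem safer, but excess treatment holds dense structures back while the gel keeps swelling. Expect centrioles to lose around 15% of their diameter with 20 minutes and a third with three hours. Too little anchoring also leaves them small.

These times rest on scant evidence and are unproven in tissue. Verify that a ring of known native size enlarges as much as your gel.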